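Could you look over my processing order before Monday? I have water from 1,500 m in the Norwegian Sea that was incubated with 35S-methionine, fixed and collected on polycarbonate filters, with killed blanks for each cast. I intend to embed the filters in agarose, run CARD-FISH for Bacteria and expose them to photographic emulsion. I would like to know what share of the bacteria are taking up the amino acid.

Deep-water cells incorporate little label, so detecting it by click fluorescence depends on low background and an efficient reaction. With homopropargylglycine as the tracer, you would click with picolyl azide before embedding, because agarose roughly doubles the background. Your tracer, however, is radioactive methionine, read as silver grains. There is no click reaction or azide dye to worry about, so keep your order. Embed to retain cells, permeabilise, hybridise, expose and develop. Then report the percentage of probe-positive cells with associated grains, judged against your killed blanks.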